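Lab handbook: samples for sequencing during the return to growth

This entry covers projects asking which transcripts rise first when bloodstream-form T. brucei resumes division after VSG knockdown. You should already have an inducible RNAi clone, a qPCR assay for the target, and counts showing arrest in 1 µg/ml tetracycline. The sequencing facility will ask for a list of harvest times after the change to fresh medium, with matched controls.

1. **Establish the smallest fully arresting doxycycline dose before booking sequencing.** Centre the search on 300 pg/ml, using 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml in medium with tetracycline-free serum. Accept the lowest dose that tracks your routine induction in every repeat. Your timeline assumes that induction ends at the wash. The routine dose is in several hundredfold excess, and its residue could leave you sequencing continued knockdown under the label of recovery.

2. **Stay with doxycycline, even though it is more potent.** At such low levels, washing removes enough for cells to restart. Tetracycline requires around 2 ng/ml and is reportedly less uniform between runs, which would add noise to your replicates.

3. **Run a pilot pulse.** Induce at about 3×10^5 cells/ml for 12 hours, pellet, and wash in 20 ml of medium. Resuspend without inducer, retaining selection drugs to maintain the constructs. Wash uninduced controls identically to account for handling.

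4. **Measure growth and VSG mRNA for three days or longer.** Allow roughly a day for growth to return and two to three for normal mRNA. Stopping sooner could miss recovery.

5. **Estimate how many cells return.** At washout, plate tenfold dilutions of both cultures. Cloning efficiency is −ln(fraction of empty wells) divided by cells per well. Only a few percent may recover relative to controls, in which case early bulk RNA mostly represents cells that will never regrow.

6. **Reinduce with 1 µg/ml tetracycline.** Recovered cultures should arrest again. Otherwise, late samples may describe cells that escaped RNAi.

7. **Choose harvests from the pilot.** Cover washout, the lag, first regrowth and restored mRNA, using the same dose throughout so that the timings apply.

Repeat the titration for each new clone. Our starting figures rest on one line, the difference in variability is unquantified, and higher doses have not been shown to prevent washout.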